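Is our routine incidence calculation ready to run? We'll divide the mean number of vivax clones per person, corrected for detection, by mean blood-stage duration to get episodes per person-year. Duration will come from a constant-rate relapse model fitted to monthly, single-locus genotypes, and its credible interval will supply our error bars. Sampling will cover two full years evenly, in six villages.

Seasonality is the customary complaint about this calculation, but two evenly sampled years keep any one season from dominating.

Your denominator, though, is the length of something whose repeats can't reliably be told from its continuation. Any method that mistakes one for the other changes that length, and dividing by it sends the error into your rate in reverse.

Because vivax relapses can share an allele with the earlier infection, your type of model tends to carve long infections into short, relapsing ones. A duration that is half the truth would double your incidence, and the error bars would give no warning.

The plan needs one addition before it runs. Since the model underestimates both duration and time to relapse, test it on simulated monthly data with known means extending to several times the fitted value. Vary shape, detectability and relapse rate too, and retain your priors. Calculate incidence for every true duration that gives an estimate close to yours. Unless long durations are recovered, label the duration a probable lower bound, and warn that true incidence may be well below your figure.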